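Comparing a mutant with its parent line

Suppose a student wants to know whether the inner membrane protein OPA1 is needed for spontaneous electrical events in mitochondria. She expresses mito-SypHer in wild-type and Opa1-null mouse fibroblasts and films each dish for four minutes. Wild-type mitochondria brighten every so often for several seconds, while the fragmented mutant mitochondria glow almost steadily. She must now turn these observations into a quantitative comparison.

A steady pH signal does not establish a steady membrane potential. Flashes are alkalinizations that accompany depolarizations, and losing OPA1 can nearly abolish them while depolarizations carry on. In general:

flash frequency = depolarization frequency × coupling

Here, coupling is the proportion of depolarizations that produce a flash. No calibration of SypHer can recover the two factors from their product.

The student should therefore add 20 nM TMRM and film both probes concurrently at 37°C, at intervals of a second or less. She identifies rapid, reversible losses in TMRM first, then examines each location for an in-focus SypHer rise exceeding noise. Onsets should agree within about a frame, although recoveries may differ. With some 60–200 depolarizations per genotype from at least three experiments, she compares per-cell frequency and coupling separately.

Re-expressing OPA1 may restore coupling only partly. Fusion failure should not be assumed responsible, since cells without mitofusins still flash. Because laboratories have reported differing results, she should verify that her own wild type couples about nine times in ten or better.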